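A hasty reader takes unchanged B cell competition to mean that a deleted gene is irrelevant. But immunising with a protein crowded with chemical tags makes tag-specific cells so dominant that they can hardly gain further. Fewer tags reveal the effect.

In yeast, a splicing mutant can grow normally on reduced reporter product, while a very weak reporter leaves normal and mutant blots almost blank. Blotting an intermediate reporter separates them. In both examples, differences disappear at an assay's extremes.

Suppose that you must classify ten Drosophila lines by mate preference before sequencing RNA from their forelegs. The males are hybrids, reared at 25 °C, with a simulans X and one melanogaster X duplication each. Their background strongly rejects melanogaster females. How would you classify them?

This behaviour starts at an extreme, where its cause can weaken without visible effect.

| Case | Extreme condition | Stuck readout |
|---|---|---|
| B cells | Dense tags | Dominance |
| Yeast | Weakest reporter | Blank blot |
| Flies | Melanogaster female | No courtship |

Rejection probably rests on redundant cues, so altered lines could land in your "unchanged" group.

Use an intermediate target, the F1 hybrid female. Test half of each line with these and half with simulans females. Classify by the difference in fractions courting within each line, because duplication carriers generally court far less than duplication-free controls.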